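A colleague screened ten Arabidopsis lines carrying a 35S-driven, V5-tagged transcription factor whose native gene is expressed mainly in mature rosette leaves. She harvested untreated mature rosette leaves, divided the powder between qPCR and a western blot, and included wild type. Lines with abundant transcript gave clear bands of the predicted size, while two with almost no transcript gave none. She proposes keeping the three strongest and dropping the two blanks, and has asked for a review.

A hasty verdict that the blank lanes might be false negatives would cost her weeks and misread a sound screen. That concern belongs to cases where transcript is plentiful but protein is missing, especially when a regulator is sampled away from its usual site of action. One then blots the tissue with the highest native expression and treats living cells with MG132 to look for proteasomal turnover. Here the rosette leaf is that tissue. The protein is readily detected in it, and the two blanks are explained by their lack of RNA. Her reading is right, and she should finish in the ordinary way.

1. Confirm from the harvest record that plant age, leaf position and time of day were matched, so that differences can be attributed to the lines.
2. Inspect the total protein stain for even loading and transfer, including in the two empty lanes.
3. Check that the scored band is absent from wild type, which excludes a cross-reacting plant protein.
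4. Measure the bands on an unsaturated exposure, subtract local background and divide each value by its lane's total protein signal.
5. Repeat the leaf blot on siblings of the three strongest lines, since a single plant may not represent its family.
6. Drop the two lines with negligible transcript. Silencing or an unfavorable insertion site could explain them, and the choice does not depend on knowing which.
7. Follow marker segregation in the retained lines, obtain homozygotes and confirm that expression persists in that generation.
8. Establish activity separately by complementing the mutant or comparing with an untagged construct, because a strong band does not show that a tagged factor works.

Her selection can go forward on the leaf data, with no additional organs or inhibitor treatments.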